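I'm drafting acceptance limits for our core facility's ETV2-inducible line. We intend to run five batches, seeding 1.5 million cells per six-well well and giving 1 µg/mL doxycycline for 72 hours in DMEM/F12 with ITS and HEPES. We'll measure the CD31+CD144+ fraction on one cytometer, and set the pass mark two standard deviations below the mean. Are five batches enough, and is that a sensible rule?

Before counting batches, look at what they will all have in common. Limits calculated from your own runs describe the process as you perform it. If a routine additive depresses every run, the statistics absorb the loss and declare it normal, however many runs you collect.

Your shared additive is ITS. Its first letter stands for insulin, and adding insulin to DMEM/F12 reduces the proportion of cells that become endothelial under ETV2 alone. Why it does so is unsettled, and I can't tell you the size of the drop for your line. But expect a mean that is too low, and a pass mark that lets needlessly mixed batches reach your users.

Remove the ITS before collecting any baseline data. Induce in plain DMEM/F12, without serum or growth factors, after rinsing away the maintenance medium, and feed daily. Specify the exact product in your procedure, because Advanced DMEM/F12 also contains insulin and brings purity down to around 30%. Next, compare 1, 2 and 3 million cells per well in three independent runs, checking for near confluence at induction. You should find a density that gives over 95%. Run your five batches there to set provisional limits, and give yield its own limit, allowing for a healthy batch to return fewer cells than were seeded.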